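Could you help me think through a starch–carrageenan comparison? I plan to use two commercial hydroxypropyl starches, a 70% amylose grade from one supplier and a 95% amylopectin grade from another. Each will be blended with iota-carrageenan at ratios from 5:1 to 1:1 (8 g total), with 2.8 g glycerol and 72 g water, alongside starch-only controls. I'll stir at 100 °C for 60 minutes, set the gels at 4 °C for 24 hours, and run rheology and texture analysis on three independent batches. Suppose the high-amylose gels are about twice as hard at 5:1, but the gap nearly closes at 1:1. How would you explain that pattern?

Moving from 5:1 to 1:1 lowers starch from about 8.1% to 4.8% of the mixture and triples carrageenan from 1.6% to 4.8%. Amylose reassociates into a network during overnight cooling, whereas amylopectin does so slowly, so starch type should matter most at 5:1.

Heating could leave high-amylose granules incompletely cooked, since the native starch resists boiling. However, hydroxypropylation lowers the gelatinisation temperature, so an hour at 100 °C should largely suffice. Roughly 3% glycerol will barely alter that.

The starches also bring their own substitution levels, chain lengths, salts and acidity. Hydroxypropyl groups hinder reassociation, salts affect carrageenan gelation, and acid cleaves hot carrageenan. Substantial cleavage would require a distinctly acidic paste, which is unlikely with ordinary neutralised grades and is easily checked. Substitution and molecular weight could change the size of the gap, but are less likely to create it than a contrast of 70% against about 5% amylose, which predicts the observed direction.

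The likeliest explanation is therefore a change in which polymer carries the load. At 5:1, amylose reinforces a modest carrageenan network and makes the harder gel. At 1:1, there is 40% less starch and carrageenan dominates both gels, so their hardness converges. A large gap between the starch-only controls, and blend moduli that fall increasingly sharply at carrageenan's melting transition as its share rises, would support this. No specific starch–carrageenan binding is needed, although the twofold figure belongs to these two products.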